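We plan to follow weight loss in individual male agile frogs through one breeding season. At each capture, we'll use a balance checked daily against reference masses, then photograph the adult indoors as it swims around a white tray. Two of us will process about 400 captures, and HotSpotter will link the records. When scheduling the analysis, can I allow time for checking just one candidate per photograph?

Balance drift needn't concern you, given the daily checks. Your timetable depends more on the subject being free to change shape between pictures. When parts move, their markings shift, distort or vanish, and the correct image can score below an unrelated one.

Your swimmers will be caught at different points in the kick. Expect roughly one true match in five to miss first place, breaking one male's weight series into fragments assigned to several males. With those pictures, you would need to budget for at least ten candidates each, and would still lose a few links.

Since there are two of you, keep the water, which suppresses glare and shadows from skin relief, and add a standard pose. One person holds the rinsed frog by its ankles, briefly submerged in clean, shallow water, and eases the legs backwards without twisting or fully straightening them. The other shoots from overhead through a calm, shaded surface, without flash. Confirm on verified recaptures that these pictures rank first, then schedule one candidate each.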